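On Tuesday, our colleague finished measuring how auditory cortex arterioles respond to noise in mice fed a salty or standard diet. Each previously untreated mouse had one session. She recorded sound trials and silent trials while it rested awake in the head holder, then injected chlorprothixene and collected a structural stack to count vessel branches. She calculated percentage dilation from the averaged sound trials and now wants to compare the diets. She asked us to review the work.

Evoked dilation depends on which drugs are acting during the recording. Chlorprothixene can almost erase it while sparing wide-field calcium signals, which is why about 1% isoflurane alone is preferable when mice cannot be awake. Here, the injection came after every functional trial, so it cannot have affected those measurements. Her calculation, 100 × (peak − baseline) / baseline, stands, and she should compare the diets as planned. Findings differ between laboratories, so she should include the routine check that control dilation clearly exceeds the fluctuations in her silent trials.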